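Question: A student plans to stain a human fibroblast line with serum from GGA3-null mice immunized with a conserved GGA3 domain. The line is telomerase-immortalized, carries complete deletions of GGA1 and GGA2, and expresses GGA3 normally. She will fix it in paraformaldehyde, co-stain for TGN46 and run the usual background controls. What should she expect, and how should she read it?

Model answer: An antiserum against a conserved domain raises the question of which family member it detects. Even a knockout host can make antibodies to its remaining paralogs, and these may dominate the staining where the target is rare. In mouse dermal fibroblasts, for example, apparent GGA3 at the Golgi may really be GGA1.

That substitution requires a paralog in the specimen. The family has three members, and this line lacks two, so antibodies to them have no other GGA to bind. She should expect perinuclear staining that overlaps TGN46 and, given clean background controls, can read it in the ordinary way as GGA3 at the trans-Golgi network.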